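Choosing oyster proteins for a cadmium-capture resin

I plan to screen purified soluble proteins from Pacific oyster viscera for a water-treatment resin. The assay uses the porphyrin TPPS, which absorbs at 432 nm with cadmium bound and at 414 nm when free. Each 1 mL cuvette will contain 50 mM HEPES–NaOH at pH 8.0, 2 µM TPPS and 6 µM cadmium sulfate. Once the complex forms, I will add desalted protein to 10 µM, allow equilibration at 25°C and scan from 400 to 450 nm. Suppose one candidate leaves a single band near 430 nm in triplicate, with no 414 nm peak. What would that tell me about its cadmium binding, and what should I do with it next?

The tempting interpretation is that TPPS kept its cadmium and the candidate is a poor competitor. The stoichiometry is reasonable for that test: although cadmium exceeds dye, 10 µM protein with one vacant, tight site could take up all 6 µM. HEPES competes weakly, and at pH 8.0 the protonated porphyrin, which absorbs near 434 nm, is an unlikely explanation. Scattering would mainly tilt the baseline.

However, the cuvette after protein addition differs from the starting cuvette by more than cadmium sites. It also contains a surface that may bind a large, aromatic tetra-anion. Protein binding can shift free TPPS to the red, so dye that has lost cadmium need not reappear at 414 nm. That shift often reaches only the low 420s, making it an incomplete explanation for 430 nm, but the protein could also hold the intact cadmium porphyrin.

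The protein's origin matters too. Oyster viscera are exceptionally rich in zinc, and desalting does not remove tightly bound metal. A good candidate could take up cadmium and release zinc, which readily replaces cadmium in TPPS. Zinc TPPS absorbs near 422 nm and can move toward 430 nm when protein-bound. Thus a useful protein and an inactive one could both give no free-dye peak. Triplicates would repeat the ambiguity, and a protein-free blank would not expose it.

Neither interference is demonstrated here, but rejection would rest on assigning a chemical species from one approximate wavelength. The property a resin needs is removal of dissolved cadmium, which can be measured directly.

I am confident that this spectrum alone neither establishes nor excludes cadmium binding. Keep the candidate and run equilibrium dialysis against cadmium in the same buffer without TPPS, measuring cadmium on both sides by ICP-MS. Include a protein-free cell to account for equilibration and metal losses.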